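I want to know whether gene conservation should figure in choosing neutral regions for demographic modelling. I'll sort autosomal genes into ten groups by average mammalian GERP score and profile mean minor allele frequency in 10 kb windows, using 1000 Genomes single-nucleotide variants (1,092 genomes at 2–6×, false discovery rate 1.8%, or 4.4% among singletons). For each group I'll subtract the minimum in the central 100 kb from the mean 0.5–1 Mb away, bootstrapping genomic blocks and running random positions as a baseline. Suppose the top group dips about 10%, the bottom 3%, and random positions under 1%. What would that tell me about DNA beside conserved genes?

Let's start with what frequency-based reasoning was built on: accurately called genotypes, with rare variants detected equally well everywhere. We have 2–6× coverage, so we miss some rare alleles and invent others. Could that make the dip? False calls are mostly rare and pull mean minor allele frequency down, but to explain the seven-point gap between groups, roughly an extra 7% of calls near conserved genes would have to be false. Our overall rate is 1.8%, and even singletons reach only 4.4%. We would need a severalfold local excess that tracks conservation, which is unlikely in generally well-mapped sequence. Missing rare variants in poorly covered, GC-rich stretches would tend to raise the mean.

Next, we are picking a minimum, which produces a dip from noise alone. Our random positions undergo the same operation and give under 1%, so that cannot account for much of 10%.

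Finally, reading the dip as an effect on neighbouring DNA assumes that most variants are not themselves selected, and our central windows include exons. If roughly 3–5% of variants there are coding and their frequencies are halved, we get a dip of about 2%. Conserved regulatory sites add something, but most variants in a 10 kb window remain unconstrained, so linkage probably contributes substantially.

So we would conclude that DNA in and around conserved genes is skewed towards rarer alleles, more strongly than around weakly conserved genes. Background selection plus some direct constraint is the likeliest explanation, although this statistic cannot exclude sweeps. Treating that DNA as neutral could exaggerate inferred population growth, so conservation should figure in our choice. We should mask conserved elements and leave wider buffers around highly conserved genes, setting the width by where each profile levels off, preferably in genetic distance.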